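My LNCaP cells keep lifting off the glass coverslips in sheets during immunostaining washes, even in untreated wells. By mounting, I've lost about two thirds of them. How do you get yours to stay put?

Coat the coverslips and cut down the liquid changes before fixation. LNCaP grip bare glass very weakly and hold on to each other better, so one lifted edge takes a whole sheet with it.

For the next run, I'd do the following:

- Cover clean coverslips with 0.1 mg/mL poly-D-lysine or poly-L-lysine for an hour, rinse three times with sterile water and let them dry. Rinse well, because free polylysine is toxic.
- Seed about 40,000 to 50,000 well-dispersed cells per well of a 24-well plate and leave them undisturbed for 48 to 72 hours. Aim for 50 to 70% confluence at fixation, as denser cultures peel.
- Skip the PBS rinse before fixing. Add an equal volume of warm 8% PFA straight to the medium and leave it for 15 to 20 minutes at room temperature. Use PFA in preference to methanol if your antibody allows.
- Wash with PBS containing calcium and magnesium, pipetting slowly down the wall. Avoid the vacuum aspirator and rocker, and leave a little liquid behind each time.
- Permeabilise with 0.1% Triton for 5 to 10 minutes, and leave detergent out of the washes.

Check one well under the microscope after each step to see when they go. Loss before or during fixation points to coating, density or cold solutions. Loss later suggests rough washing or weak fixation, so make up fresh PFA. If they vanish at mounting, lower the coverslip onto a generous drop and don't slide or press it.

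If polylysine isn't enough, add a layer of laminin or fibronectin at about 10 µg/mL, or try thin Matrigel. This is particularly worthwhile with charcoal-stripped serum, which makes LNCaP even less adherent. The fallback is coated polymer-bottom imaging chambers, which let you stain and image without handling a coverslip. Whichever works, use it for every condition, since coating can change cell shape.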